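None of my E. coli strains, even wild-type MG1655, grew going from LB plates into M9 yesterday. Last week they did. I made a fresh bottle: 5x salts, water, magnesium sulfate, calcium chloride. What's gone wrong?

Your list has no carbon source. If that's everything that went in, add 20 mL of sterile 20% glucose per litre (0.4% final) and reinoculate. To confirm, add glucose to one of yesterday's MG1655 tubes and leave another without. Only the first should be cloudy after a night at 37°C.

If you did add glucose, check these in order:

1. The salts may lack nitrogen, especially if the stock is new. The 5x should contain 5 g/L ammonium chloride.
2. A dilution may be off. Per litre, use 200 mL of 5x salts, 2 mL of 1 M magnesium sulfate and 0.1 mL of 1 M calcium chloride. The pH should be about 7.
3. The metals may have precipitated. If the bottle is cloudy, remake it, adding magnesium and calcium after the salts are diluted and cool.

Cloning strains such as DH5α also need thiamine, and some need amino acids, so use MG1655 to test the bottle.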